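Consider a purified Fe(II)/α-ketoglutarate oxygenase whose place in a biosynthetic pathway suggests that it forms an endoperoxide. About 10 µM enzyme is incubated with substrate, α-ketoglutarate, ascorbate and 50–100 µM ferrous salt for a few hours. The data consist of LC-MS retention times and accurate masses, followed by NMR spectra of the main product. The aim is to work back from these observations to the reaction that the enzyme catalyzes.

Each active site binds one iron atom, so at least 40–90 µM of the supplement lies outside the active sites. Ascorbate keeps it reduced, and Fe(II) is known to cleave O–O bonds.

Two reactions can therefore occur in succession. The enzyme makes the endoperoxide, and free iron rearranges it. Rearrangement conserves the formula, so accurate mass cannot reveal the second reaction, while NMR describes only what was finally isolated.

The first reaction needs only bound iron, whereas the second is attributed to free iron. It follows that you should purify without chelators and begin with no supplement, relying on copurified metal. Add 100 µM FeSO₄ only to a matched reaction, quench both without acid, and compare retention times at equal mass. When iron substitutes one peak for another, characterize the original. If the unsupplemented protein is inactive, try loading it with iron and desalting it.

This argument rests more on established chemistry than on direct enzyme evidence. Test its prediction that Fe(II) and ascorbate will isomerize the isolated product in the absence of enzyme.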